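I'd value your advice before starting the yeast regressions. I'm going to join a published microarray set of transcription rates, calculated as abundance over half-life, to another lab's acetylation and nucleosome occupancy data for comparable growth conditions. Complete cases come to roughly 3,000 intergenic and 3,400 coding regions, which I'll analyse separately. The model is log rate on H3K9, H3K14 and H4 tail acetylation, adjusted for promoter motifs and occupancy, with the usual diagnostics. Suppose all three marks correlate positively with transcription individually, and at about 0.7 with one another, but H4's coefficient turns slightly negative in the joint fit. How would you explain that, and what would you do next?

Most likely H4 acetylation tracks transcription because it travels with the H3 marks, and adds little once they are known. I wouldn't read the small negative coefficient as repression. I'd next test how much H4 contributes independently.

On its own, H4 gets credit for everything it shares with H3K9 and H3K14. The joint fit asks whether, among genes with the same H3 acetylation, motifs and occupancy, those with more H4 acetylation are transcribed faster. If the answer is hardly at all, the estimate can easily land just below zero.

Is the fit simply unstable? Correlations of 0.7 among three predictors give a variance inflation factor of about 2.4 before the other covariates, which is modest. With 3,000 regions, the standard error of a standardised coefficient should be roughly 0.02 to 0.03. So a value of −0.02 would be unremarkable, while −0.10 would be a real conditional association, though still not evidence of cause.

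I did wonder about taking the rates from another lab's arrays. But the growth conditions are comparable, and independent noise in the outcome mainly widens intervals and weakens all three correlations. To create this pattern, a platform bias would have to track H4 specifically at fixed H3 acetylation. Nothing here suggests that, and the overlap among the marks already explains the result, so I'd go ahead with your dataset.

Look at H4's confidence interval and its partial correlation with log rate, given everything else. Then compare the full model with one dropping H4 and one dropping both H3 marks, separately for intergenic and coding regions. I expect losing H4 to cost almost nothing and losing H3 to cost noticeably more. If so, report that H3 acetylation carries the association with transcription and H4 is largely redundant with it.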